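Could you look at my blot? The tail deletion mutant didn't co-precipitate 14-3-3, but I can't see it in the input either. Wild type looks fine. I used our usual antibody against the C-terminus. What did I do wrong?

Most likely you deleted the antibody's epitope along with the tail, so the mutant is invisible even if it is expressed perfectly well. I don't have the image here, but that fits a normal wild type and an empty mutant input. If you also used that antibody for the IP, it would never have captured the mutant, so the missing 14-3-3 can't yet be read as lost binding.

1. Compare the immunogen on the datasheet with your deletion boundaries. Any overlap makes this the leading explanation.
2. Reprobe the membrane, or rerun 20 to 30 µg of leftover input, with an antibody against the N-terminus or a tag. A band at the smaller expected size settles it. Check that you haven't cut off that part of the membrane.
3. Repeat the IP with an antibody that recognises both proteins equally. If there isn't one, put the same N-terminal FLAG or GFP tag on both. Start with 0.5 to 1 mg of lysate and about 20 µl of beads for two hours at 4 °C, and include an empty-vector control. Keep phosphatase inhibitors in the lysis and wash buffers, since 14-3-3 binding usually depends on phosphorylation.

If a suitable antibody still finds no mutant, sequence the construct for a frameshift or unintended stop, particularly making sure that any C-terminal tag is still in frame. Then boil the lysis pellet in SDS sample buffer and run it, in case the protein is insoluble. If it is absent there too, try 10 µM MG132 for four to six hours, as recovery would suggest degradation. For an unstable or insoluble truncation, I'd make a smaller deletion or change the suspected phosphosite to alanine, which is a cleaner test of binding anyway.

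You can call it a loss of binding in cells once the IP lanes show comparable amounts of wild type and mutant, with 14-3-3 accompanying only the wild type. If your deletion spares the phosphosite but trims the residues just after it, check phosphorylation on a Phos-tag gel before blaming affinity alone, since the shortened tail may be a poorer kinase substrate yet still bind once phosphorylated.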